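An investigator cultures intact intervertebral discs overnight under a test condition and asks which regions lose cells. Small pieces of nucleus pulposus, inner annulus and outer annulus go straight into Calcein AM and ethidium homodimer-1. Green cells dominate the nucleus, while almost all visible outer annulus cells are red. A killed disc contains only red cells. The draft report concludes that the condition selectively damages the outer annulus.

Question 1: What else explains this pattern?

Answer: Calcein can miss living cells in dense annulus, even in small pieces, while ethidium still stains. Healthy tissue then appears nearly dead.

Question 2: Which control distinguishes the explanations?

Answer: A fresh disc does, and each region should exceed roughly 85% viability. Killed tissue lacks green regardless.

Question 3: What should change?

Answer: Pretreat samples and controls with 1 mg/mL Collagenase P for 1 hour at 37°C. Expect healthy outer annulus readings to rise from a few percent to around 90%.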